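Read the assay hastily, and you would say that a soil bacterium cannot make iron-scavenging molecules. It was fed succinate, like every other strain, and produced almost none. But give that same organism glucose and it may be a strong producer. Whenever competitors have different needs, treating them identically measures partly how well the treatment fits each one.

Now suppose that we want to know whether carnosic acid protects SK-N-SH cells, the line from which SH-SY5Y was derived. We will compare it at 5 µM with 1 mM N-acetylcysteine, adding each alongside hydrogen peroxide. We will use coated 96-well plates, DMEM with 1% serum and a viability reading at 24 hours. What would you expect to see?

Notice that we again have unlike competitors and a single recipe, so a poor fit could pass for a lack of ability. Our compounds take the place of the strains, and our medium takes the place of the succinate broth. I suspect that N-acetylcysteine will work, that carnosic acid will do little, and that we will be tempted to write it off.

The bacteria can't tell us that direction. I take it from SH-SY5Y cells, where this medium hides carnosic acid's protection, while Neurobasal reveals it without any pretreatment. N-acetylcysteine protects in both, so a good control proves little here. We don't know the mechanism, or whether the parent line behaves alike.

So check. A day before the challenge, put half your cultures into serum-free Neurobasal-A with 0.4% antioxidant-free B27. Find peroxide doses that damage both halves equally, and test both compounds in each. If my suspicion is right, carnosic acid should protect significantly more in Neurobasal than in DMEM.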